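## Plates can miss pyoverdine reductions

In at least one Pseudomonas aeruginosa strain, some plasticizers at 1 mM lower pyoverdine by roughly 20–80% relative to compound-free controls in M9 succinate flasks. The same compounds have no detectable effect in King B microplates. Treating a negative plate screen as final would therefore discard compounds with a large effect under other conditions.

Those conditions differ in both medium and vessel. The compounds reportedly also have no effect in M9 succinate, apparently in plates, which suggests that the vessel matters and that changing medium alone may not be enough.

Better aeration in flasks is one possible explanation, but it is unproven. The vessel could instead change the dose reaching the cells: shaken flasks may disperse these mostly poorly soluble compounds, while plastic wells may absorb them or let them separate out.

## Retest negatives in flasks

By default, retest plate-negative compounds at your top screened dose (1 mM for these plasticizers) in M9 succinate. Use shaken Erlenmeyer flasks filled to one-tenth, such as 5 mL in 50 mL. This takes one flask per culture and does not establish activity at lower doses.

A workable readout is supernatant A405 divided by culture A580, compared with a matched solvent control such as 0.1% ethanol. Include cell-free compound blanks and inspect both absorbances separately, since droplets could raise A580 and mimic inhibition. Cell clumps also make A580 unreliable.

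## Can you keep screening in plates?

From one inoculum in M9 succinate, grow triplicate plate and flask cultures with solvent or your top dose. Include a compound active in flasks, such as the plasticizer TXIB at 1 mM, and compare treated-to-control ratios. If flasks show reductions and plates reproduce each at a similar size, screen in M9 succinate plates. Otherwise, keep retesting in flasks.

## What a negative lets you claim

Flasks do not reveal an effect for every compound: several plasticizers cause no significant pyoverdine reduction there either. Another pigment, pyocyanin, shows no significant response in King A plates and reportedly none in M9 succinate, though its response in flasks is uncertain.

The pyoverdine mismatch is unproven for other strains, other flask media and other kinds of compound, so retest the negatives that matter there too. If a compound also does nothing in flasks, report no detectable effect at that dose in that medium and vessel. Until then, call it negative only in your plate assay.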